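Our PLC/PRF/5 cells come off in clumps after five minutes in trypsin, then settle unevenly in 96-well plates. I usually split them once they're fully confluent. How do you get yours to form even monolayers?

Split them earlier, at 70 to 80% confluence, because fully confluent PLC/PRF/5 cells tend to lift in sheets.

1. Rinse twice with calcium- and magnesium-free PBS.
2. Add warm 0.25% trypsin-EDTA, about 2 mL per T75, for 5 to 8 minutes at 37°C. Wait until the cells round up, since tapping early releases clumps.
3. Quench with medium, pipette about ten times, and check for single cells. Use a 40 µm strainer if clumps persist.
4. Seed 10,000 to 20,000 cells in 100 µL per well, remixing the reservoir every few columns.
5. Leave the plate level at room temperature for 20 minutes before incubating. Avoid swirling, which gathers cells in the centre.

An overgrown culture may need two passages to improve. If yours stays sticky, try Accutase for 10 to 15 minutes.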